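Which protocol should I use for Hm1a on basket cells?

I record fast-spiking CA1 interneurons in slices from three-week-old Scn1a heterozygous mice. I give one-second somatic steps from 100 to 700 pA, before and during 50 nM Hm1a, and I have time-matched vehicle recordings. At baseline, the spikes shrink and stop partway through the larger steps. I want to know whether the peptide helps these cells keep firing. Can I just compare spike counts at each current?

Yes, compare the counts. Long steps can mislead when you are asking whether a cell responds at all, because its rate may stay flat while synaptic input becomes more effective. That question calls for a fixed synaptic stimulus set to about 50% spike probability, where even wild-type pyramidal cells should respond.

Your cells, however, stop firing during the step, so your protocol already exposes the failure you hope to correct. Plot count against current for each cell, and compare the change in drug with the change in vehicle.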